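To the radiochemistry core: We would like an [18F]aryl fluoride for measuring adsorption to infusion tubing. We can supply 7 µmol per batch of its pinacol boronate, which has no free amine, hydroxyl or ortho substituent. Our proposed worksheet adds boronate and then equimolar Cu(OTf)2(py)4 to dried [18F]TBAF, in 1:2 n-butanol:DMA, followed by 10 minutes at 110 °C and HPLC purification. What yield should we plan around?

Interference from unprotected amines or hydroxyls is what we are most often asked about, and your compound has neither. Our estimate depends more on the line in your worksheet that puts the substrate in ahead of the metal. A mediator can need a preliminary step with one reactant to perform well, so yields quoted for the same ingredients don't necessarily survive a reshuffling of the additions.

In your version, boronate is already waiting when copper meets fluoride. This probably bypasses the early formation of a copper–fluoride complex that helps the coupling. Conversion could be about half of what is achievable, leaving you with fewer tubing measurements and the impression that you had sent too little precursor.

We suggest keeping your 7 µmol portions and revising the worksheet. We would stir the fluoride in 200 µL of n-butanol with the copper in 100 µL of DMA for 5 minutes at room temperature, then add your boronate in 300 µL of DMA and heat. On that basis, provisionally allow for roughly 80% conversion and an isolated yield of about half, before decay losses. Those figures have a narrow basis, so please book a pilot batch with the copper–fluoride pre-stir before making any more precursor.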